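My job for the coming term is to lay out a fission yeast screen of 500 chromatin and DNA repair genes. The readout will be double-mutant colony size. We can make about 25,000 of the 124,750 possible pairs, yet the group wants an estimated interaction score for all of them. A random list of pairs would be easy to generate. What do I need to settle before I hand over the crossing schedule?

I should plan on crossing a random reference panel against all 500 genes, and test that layout on existing data before committing.

My random list would be the sensible choice with about 40% or less unmeasured, but I will be missing 80%. Once half or more is hidden in budding yeast early secretory data, a panel gives better regression predictions than scattered measurements. Whether that carries over to fission yeast or to a newly run screen is an open question, and different labs get different answers.

The panel fraction is about one minus the square root of the missing fraction, or a little over 10%. A panel of 52 genes takes 24,622 pairs, which fits. I will test it as follows.

1. I will find a densely measured map close to ours, preferably of fission yeast chromosome biology genes.
2. I will draw a random panel of the same proportion and hide every pair with neither gene in it.
3. In a second copy, I will hide the same number of measured pairs at random.
4. I will impute both with the method I mean to use on the real screen, which is linear regression on the scores of similar genes. Matching the method matters because the panel's advantage might depend on it.
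5. I will correlate the predictions with the hidden scores, then repeat everything for 30 fresh draws.

I should also include protein interactions and coexpression wherever they exist. With this much missing, they can lift performance by roughly a fifth or more over similar-gene scores alone. Databases may hold the very pairs I am hiding, so I must strip those from the features during the test. The group should still expect rough estimates.

If the panel is consistently ahead, I will schedule the 52 genes. If it falls behind, I will use the random list, and if they are level, I will take whichever costs less.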